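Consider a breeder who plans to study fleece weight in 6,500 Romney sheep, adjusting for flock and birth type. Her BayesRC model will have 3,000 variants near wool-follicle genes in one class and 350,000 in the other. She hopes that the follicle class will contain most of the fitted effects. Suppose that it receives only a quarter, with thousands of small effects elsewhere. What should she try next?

Begin with the shape of the comparison: a few favoured predictors are set against a multitude, some of which vary in step with them. The smaller an effect, the less the data can distinguish its owner from an imitator, and the multitude supplies imitators in abundance.

Here these would be SNPs inherited along with follicle variants. If they take up follicle effects, enrichment is understated, and the natural response of widening the gene list could dilute a good annotation.

With simulated cattle traits, a complete annotation can retain over nine tenths of the fitted effects, or as little as a sixth. Sheep may behave similarly, but that needs checking. Her quarter could mean leakage, omitted genes or both.

She should first divide each class's non-zero count by its size. The ratio would be about 39, a strong and probably conservative enrichment. Next she should simulate fleece weights on her own genotypes, matching heritability, sample size and classes, with first none and then progressively more of the causal variants outside. After refitting replicates, she should retain every scenario that reproduces her counts. If the one with none outside survives, the counts give her no grounds for widening the list.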